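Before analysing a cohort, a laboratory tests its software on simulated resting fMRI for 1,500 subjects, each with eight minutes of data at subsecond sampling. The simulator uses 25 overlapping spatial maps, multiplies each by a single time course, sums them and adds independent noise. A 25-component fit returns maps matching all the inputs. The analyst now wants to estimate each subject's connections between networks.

In real brains, broad networks contain temporally distinct parts, and merging them probably creates spurious edges. That is why stochastic PROFUMO fits of 100–150 modes can improve consistency in large cohorts. Here, each network was generated from exactly one time course, so there are no hidden subcomponents for extra modes to recover.

Proceed with the 25-component fit. Calculate partial correlations among its time courses, beginning with a Tikhonov parameter of 0.01, and apply z = atanh(r). Compare each subject's edges with those calculated in the same way from the generating time courses.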